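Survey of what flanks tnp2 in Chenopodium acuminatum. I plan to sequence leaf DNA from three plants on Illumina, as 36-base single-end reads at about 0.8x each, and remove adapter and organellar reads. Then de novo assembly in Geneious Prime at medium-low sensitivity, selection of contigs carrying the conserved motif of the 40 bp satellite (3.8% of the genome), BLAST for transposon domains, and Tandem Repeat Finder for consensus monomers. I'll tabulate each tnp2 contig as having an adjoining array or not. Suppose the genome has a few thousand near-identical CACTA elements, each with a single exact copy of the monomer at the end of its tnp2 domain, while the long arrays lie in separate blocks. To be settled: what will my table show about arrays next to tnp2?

The first comparison is between coverage and copy number. Although 0.8x cannot assemble unique sequence, roughly 3,000 near-identical elements give their shared sequence about 2,400x coverage per plant. The tnp2 domain will therefore assemble readily, but as a few consensus contigs that represent no individual locus.

The second comparison is between read length and repeat length. A read is 36 bases and the monomer is 40, so no read can cross the single copy and anchor in element sequence on both sides. Reads lying wholly within that copy are identical to reads from the distant arrays. A contig growing out of tnp2 thus enters the monomer and reaches a fork, with one branch continuing into the true flank and the other into another monomer. There are no read pairs to resolve it.

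The third comparison is the support for each branch. For a genome of roughly 0.5 to 1 Gb, 3.8% amounts to about half a million to a million monomers, against a few thousand in the elements. Reads supporting another monomer outnumber those supporting the true exit by roughly a few hundred to one. A cautious assembler might stop at the fork, but an overlap assembler building a majority consensus will tend to continue into satellite. Stricter matching cannot help because the embedded copy is exact. Tandem Repeat Finder needs only about two copies to report an array, and all three plants will reproduce the same error.

The table will most likely show tnp2 contigs with adjoining arrays, even though no such junctions exist in the genome. Some contigs may simply end at the monomer, and the proportions will reflect assembler behaviour. Adjacency should instead be scored on individual long reads spanning tnp2, the monomer and the far flank, or tested by PCR across that interval and Sanger sequencing. Either would show a single monomer followed by non-satellite sequence.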